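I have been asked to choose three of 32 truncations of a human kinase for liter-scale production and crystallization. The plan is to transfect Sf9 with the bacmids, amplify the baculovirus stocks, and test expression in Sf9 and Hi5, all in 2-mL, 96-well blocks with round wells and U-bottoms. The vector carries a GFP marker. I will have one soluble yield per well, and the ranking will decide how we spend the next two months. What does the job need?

The ranking is only useful if the wells differ because of their constructs, so my most important setting is the shaker speed. My instinct would be to go gently and spare the cells from shear. But in these blocks, on a 3-mm orbit, Hi5 and swollen, infected Sf9 can settle below 1,200 rpm. Slower shaking risks poor Hi5 growth and irreproducible Sf9 results, probably because of that settling. I could discard our best truncation for reasons unrelated to the protein.

Seeing healthy Sf9 thrive at a lower setting would not protect me. A cell that gains 25% in diameter at the same density sinks about 1.6 times as fast, and my yields will come from infected cells.

First I will look up the shaker's orbit. If it is 3 mm, I will use 1,200 rpm, which supports transfection and amplification in Sf9 as well as growth and expression in both lines. I will use breathable seals, 27 °C and about 70% relative humidity, with 1.0 mL for amplification, 0.5 mL for expression and no incubation longer than four days.

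If the orbit is some other diameter, d millimeters, my first try will be 1,200 × √(3/d) rpm. That would need a 48-72-hour check on a few wells each of Hi5 and infected Sf9 from shared master mixes, alongside a borrowed 3-mm shaker at 1,200 rpm. I would count the upper liquid immediately after stopping and again after resuspending, with a higher second count indicating settling. I would also compare growth, viability and yield, and use the borrowed shaker if it did better.

Infection can be uneven even at the right speed, so I will inspect GFP before ranking anything. Dim wells will get a second amplification, which can even out visible infection. Then I will run the expression blocks without slowing down after infection and send the three highest soluble yields to scale-up.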